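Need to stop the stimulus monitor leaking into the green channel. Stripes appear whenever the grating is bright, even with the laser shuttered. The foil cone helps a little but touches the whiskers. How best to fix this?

The best fix on a resonant scope is to blank the monitor's backlight during each line and light it only at the mirror turnarounds. Your stripes probably come from its dimming flicker reaching the PMT. Drive the LED backlight through a fast switch triggered by the line clock, with pulses of roughly 10 µs adjusted to fall outside the acquired image. Remeasure luminance and gamma afterwards, as the screen will be dimmer.

For today, or if you use galvos, replace the cone with a compact seal above the whiskers. Cement a black ring to the headplate and join it to the objective with a sleeve of black balloon rubber, leaving slack for focusing. Use black cement too, since ordinary dental acrylic transmits light.

To find remaining leaks, shutter the laser, display full white and cover the objective junction, filter housing and PMT mounts in turn with blackout cloth. If the leak persists, some may be entering through the eye and tissue. Showing blue-only gratings through a deep blue gel helps there, though it changes photoreceptor drive. Setting brightness to maximum and dimming with neutral density film often removes the flicker, but still leaves an offset.

Finish by running the full stimulus set with the laser shuttered. The stimulus-triggered average should be flat.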